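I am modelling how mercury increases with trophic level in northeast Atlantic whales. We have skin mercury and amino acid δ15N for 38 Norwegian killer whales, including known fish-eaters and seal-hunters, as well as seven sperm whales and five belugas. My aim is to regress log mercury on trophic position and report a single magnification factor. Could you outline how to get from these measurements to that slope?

A quick pooled regression would give you a misleading slope, because its horizontal axis would be wrong. The standard glutamic acid–phenylalanine equation compresses trophic steps and leaves killer whales roughly two levels short.

1. Rebuild that axis with proline, using TP = 1 + (Pro − Phe − 3.1)/4.5.
2. Before fitting anything, test each species against its documented diet, expecting one level above the diet-weighted prey mean. Norwegian killer whale skin yields reasonable values, but agreement in other datasets is patchy. Set aside estimates that fail.
3. Abandon the pooled fit. Sperm whales may read low and belugas high, which could reverse their order. Fit within the killer whale population, and describe the slope as applying only to their skin.
4. Carry forward SD = √[sPro² + sPhe² + 1.7² + (2.2 × (TP − 1))²]/4.5, where sPro and sPhe are analytical SDs. Treat the error in the constants as largely shared. Refit with 5.5 replacing 4.5 for every whale, purely to test sensitivity, since 5.5 was fitted after the fact.
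5. To examine occasional seal-eating, compare mercury among clusters of multi-amino-acid profiles, labelled by known feeders. Neither TP nor threonine identifies it dependably.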